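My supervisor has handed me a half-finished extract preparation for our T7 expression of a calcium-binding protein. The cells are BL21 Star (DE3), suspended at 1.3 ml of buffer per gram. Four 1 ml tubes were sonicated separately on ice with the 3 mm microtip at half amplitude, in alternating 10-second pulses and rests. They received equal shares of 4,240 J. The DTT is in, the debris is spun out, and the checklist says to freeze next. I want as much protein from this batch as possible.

Sonication energy changes whether an extract benefits from run-off, the warm incubation after clarification. Our checklist would be right at about 540 J/ml, but 4,240 J over 4 ml is 1,060 J/ml, enough to depress even T7-driven expression. I will therefore incubate the supernatant for one hour at 37°C, clear it again for 10 minutes at 12,000 × g and 4°C, and then flash-freeze it. Recovery may be partial, and the evidence on its size is thin, so I will save an unincubated sample and express our protein in both.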